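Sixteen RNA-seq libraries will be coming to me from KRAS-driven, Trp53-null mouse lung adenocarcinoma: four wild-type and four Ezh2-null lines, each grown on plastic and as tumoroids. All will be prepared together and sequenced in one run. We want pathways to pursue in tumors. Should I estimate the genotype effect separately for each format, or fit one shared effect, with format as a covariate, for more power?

Most people would ask about batch effects, but a single preparation and run leaves little room for them.

A shared estimate assumes that a perturbation does the same thing in two environments. With a chromatin repressor, the affected genes and even the direction can differ, probably in part because its mark is lost unevenly. A covariate corrects baselines and does nothing about differing responses.

In this model, many signatures that go up in null monolayers go down in null tumoroids and tumors. Averaging could cancel them, and might also hand me a Hox increase contributed entirely by the cells on plastic. We'd chase that in mice and overlook the real changes.

I'll compute null versus wild type within each format, since the response to Ezh2 loss belongs to the culture system, and take the tumoroid contrast as my guide to tumors. Before filtering, I'll read the absolute Hox counts. I expect a rise in monolayers and silence in tumoroids of both genotypes, where those promoters retain H3K27me3. Silent genes will be listed as unexpressed, with no fold change interpreted. For leads, I'll look to lineage genes that lose the mark, starting with Foxp2.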